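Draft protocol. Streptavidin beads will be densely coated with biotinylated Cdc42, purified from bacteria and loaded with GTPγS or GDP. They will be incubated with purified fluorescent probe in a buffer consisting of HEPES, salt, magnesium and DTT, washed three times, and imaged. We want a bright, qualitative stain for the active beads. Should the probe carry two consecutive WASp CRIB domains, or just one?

Comments. Repeating a domain can promote unwanted binding together with the desired kind. In HeLa cells, this very tandem settles on the plasma membrane before stimulation, probably through strengthened lipid contacts, which is why cellular sensors do better with a sandwiched or dimeric fluorescent protein.

That problem requires a membrane, and these tubes contain only beads, purified proteins and buffer. Meanwhile, closely packed Cdc42 should let both domains engage, helping the probe survive washing. The ordinary tandem is the better choice.

1. Prepare the two-domain probe as drafted.
2. Add equal amounts to the GTPγS and GDP beads.
3. Wash both sets three times with matched timing.
4. Image at identical settings and compare background-corrected bead intensities.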